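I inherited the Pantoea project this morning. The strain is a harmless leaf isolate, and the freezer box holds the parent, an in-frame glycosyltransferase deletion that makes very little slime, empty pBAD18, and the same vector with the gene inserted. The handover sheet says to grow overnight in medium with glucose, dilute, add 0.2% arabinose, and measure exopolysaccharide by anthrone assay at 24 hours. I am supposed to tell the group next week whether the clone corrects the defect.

I couldn't interpret a low reading from that protocol. It might mean the wrong gene, or so much transferase that production shuts down. With many plasmid copies, the uninduced promoter could already supply all I need.

So my first readout will be the deletion plus gene with no arabinose. I'll replace glucose with glycerol to preserve that leakage. I also need the parent plus gene, to see whether induction damages a working pathway. With both empty-vector controls, that makes four strains, each started without inducer and split across 0, 0.0002, 0.002, 0.02 and 0.2% arabinose. The low doses may induce cells unevenly.

I'll harvest by growth phase, because dividing by density won't correct a long lag.

For each dose I'll subtract the empty-vector mutant's normalized yield from the complemented mutant's, divide by the gap between the two vector controls, and multiply by 100. Repeatable rescue at zero is enough. Failure at a dose that also hurts the parent doesn't count. If nothing works, I'll try one copy under the native promoter before doubting the gene.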